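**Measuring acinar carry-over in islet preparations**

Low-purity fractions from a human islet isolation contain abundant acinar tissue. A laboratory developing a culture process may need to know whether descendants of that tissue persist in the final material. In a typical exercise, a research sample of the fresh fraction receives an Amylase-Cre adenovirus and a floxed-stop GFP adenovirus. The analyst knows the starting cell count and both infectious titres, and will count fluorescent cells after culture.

The count depends heavily on the temperature of virus exposure. A cell turns green only if it receives both vectors and makes Cre while its amylase promoter is active. In a standard incubator that activity falls steeply, so many acinar cells escape marking and carry-over appears deceptively low. Refrigeration holds the differentiated state without preventing adenoviral transduction. Delivery should therefore take place during a full night in the cold, with expression following in the warm. A few cold hours offer no reliable advantage.

1. Wash the sample twice with PBS on the day it is isolated, letting the undissociated clusters sediment for five minutes.
2. Replace the PBS with precooled, serum-free Advanced RPMI plus antibiotics.
3. Add each adenovirus in a volume equal to 100 times the cell count divided by its infectious titre.
4. Hold the mixture overnight at 4°C.
5. Rinse away free vector. Resuspend each 100 µL of sedimented cells in about 10 mL of medium containing 5% fetal bovine serum.
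6. Incubate at 37°C, renewing the medium every second day. Suspension cultures require non-adherent dishes.
7. Determine GFP-positive cells per nucleus after some five days of warmth. Fluorescence is not expected before rewarming.

Even in acinar-rich material, fewer than a third of cells are likely to be marked, so the result is a lower bound on carry-over. Validation is sparse, and efficiency in mixed fractions or suspension should be established locally by comparing cold and warm overnight exposures from one donor. Include reporter alone for background and constitutive GFP for delivery. Verify acinar specificity early, before amylase gives way to CK19 and SOX9.

Avoid prolonged refrigeration of this material. Several cold days injure islets and can raise NGN3 transcripts severalfold, so any endocrine measurement needs equally chilled controls. The procedure does not work with lentivirus and is unproven for other promoters or cell types.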